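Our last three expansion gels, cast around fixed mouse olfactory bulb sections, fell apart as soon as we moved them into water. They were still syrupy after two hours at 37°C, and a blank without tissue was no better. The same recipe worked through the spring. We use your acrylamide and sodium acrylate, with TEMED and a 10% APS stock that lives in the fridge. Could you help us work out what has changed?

Your APS stock has most likely gone off, since it decays in solution within weeks, even refrigerated. The failed blank rules out the tissue. Make 10% APS on the day from dry powder, add it last and cover the chamber promptly, because oxygen inhibits polymerization.

The next suspects are aged TEMED and degraded monomer, particularly sodium acrylate that gives a distinctly yellow or cloudy solution.

Cast three blanks: one with fresh APS, one with fresh APS and new TEMED, and one with fresh monomer solution too. The first in that series to set within two hours at 37°C identifies the culprit. If none sets, check the chamber seal and any 4-hydroxy-TEMPO concentration, then try new monomer lots.

Once a blank swells intact, return to tissue, and keep single-use APS aliquots at −20°C.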